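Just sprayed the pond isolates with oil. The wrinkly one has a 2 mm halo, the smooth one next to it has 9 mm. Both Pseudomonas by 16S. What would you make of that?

My bet is that the smooth one releases more surfactant. Wrinkly Pseudomonas often have high cyclic di-GMP, which favors matrix production and tends to suppress motility and surfactant output. They could also be different species making different compounds, since 16S resolves this genus poorly. In that case, a poorly soluble surfactant might stay near the colony and give a small halo despite good activity.

Respot them in triplicate on separate plates from equal-density suspensions, with a nonproducer, and measure from the colony edge. That will show whether the 2 mm halo is real, background, or spillover from its neighbor. To check for retained surfactant, vortex similar amounts of unsprayed growth in water and see which gives wider drops on Parafilm. Then compare twofold dilutions of 48-hour broth supernatants by drop collapse.

If you want a producer, take the smooth one forward unless the drop tests disagree. Freeze both now, because smooth strains readily throw wrinkly variants, especially in static broth.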